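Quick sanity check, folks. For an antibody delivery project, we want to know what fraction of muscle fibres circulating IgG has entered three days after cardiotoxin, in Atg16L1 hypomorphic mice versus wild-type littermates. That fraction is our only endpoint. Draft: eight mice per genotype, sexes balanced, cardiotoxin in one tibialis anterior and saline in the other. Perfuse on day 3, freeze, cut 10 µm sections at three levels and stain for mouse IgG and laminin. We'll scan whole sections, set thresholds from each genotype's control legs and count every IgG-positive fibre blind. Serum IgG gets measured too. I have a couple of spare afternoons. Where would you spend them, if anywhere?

Three days after cardiotoxin, an IgG-positive fibre could be necrotic, transiently leaky or awaiting clearance, and reduced Atg16L1 could plausibly shift any of those. That would trouble me if the aim were to explain a difference in membrane repair. The endpoint here is simply the fraction containing circulating IgG on day 3, though, and all of those fibres qualify. Extra death markers or time points would address a different question.

Could the stain misreport entry? Anti-mouse IgG on mouse tissue detects endogenous antibody, which is exactly the intended target. Perfusion removes most of the vascular pool, and laminin separates fibre interiors from interstitial signal. Macrophages invading damaged fibres may carry some IgG, but those fibres have generally already lost their membrane barrier, so I would not expect many false positives from that source. Evans blue would mainly report albumin entry, a less direct measure than the one planned.

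The genotypes might differ in circulating IgG or background fluorescence. Serum measurements will reveal the first, and thresholds from each genotype's saline legs accommodate the second. I wondered whether baseline leakiness in the hypomorphs could inflate their threshold, but leaky fibres ordinarily stand out as a bright minority against the negative bulk, and the control scans will already show them. Those legs also capture damage from the needle itself.

Patchy injury is probably the largest source of noise. Whole sections at three levels, counted exhaustively and blind, leave little room for favourable field selection. Eight mice per genotype may not resolve a subtle difference, but with littermates and balanced sexes that is a reasonable basis for estimating each fraction and its spread between animals. Two afternoons would hardly improve that precision.

I don't see an addition likely to change the number or how it is used for this question. I would keep the afternoons free and run the study as drafted.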